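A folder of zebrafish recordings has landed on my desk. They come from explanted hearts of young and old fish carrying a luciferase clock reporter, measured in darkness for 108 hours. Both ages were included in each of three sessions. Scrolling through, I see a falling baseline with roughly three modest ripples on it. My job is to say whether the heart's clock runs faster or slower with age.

Three ripples give me only two intervals. If the last trough slides by an hour because its ripple changes shape, my period moves by half an hour, while the peaks might move the other way. If old hearts share that distortion, I could get a significant answer in either direction depending on what I measure. So I need to see whether the sign survives a change of estimator.

First I'll cut spikes and the opening 12 hours, subtract a centered 24-hour moving average, and smooth across three hours. That leaves hours 24 to 96 for every method.

Are the hearts rhythmic at all? Separately, I'll remove an exponential trend from each raw trace and test its circadian spectral peak against a background proportional to 1/frequency². I'll report the fraction passing at each age, since barely rhythmic young hearts would make a poor reference.

Now comes the essential part. Each heart gets five periods: τ from y = A·exp(−kt)·cos(2πt/τ + φ), and the average gaps between peaks, between troughs, between upward crossings of the mean and between downward ones. They stay in separate columns, because an average would bury contradictions. Another sinusoidal fit would add little, as it assumes the same shape.

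I'll divide the standard deviation of each heart's five values by their mean and plot that by age. A few percent is reassuring, and around a tenth means over two hours of spread, though these aren't validated cutoffs.

For each column, I'll compare group means using 10,000 shuffles of age labels within sessions, with Bonferroni correction for five tests.

All five differences go in my report. If they lean one way, I'll give that direction and range, even with some nonsignificant. One effect alone is tentative. If significant effects clash, I'll write that no consistent change could be established because the direction depended on the method.

Evidence on how often such reversals happen is thin, and no estimator is proven best. I'll ask for a second reporter or longer recordings to check my conclusion.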